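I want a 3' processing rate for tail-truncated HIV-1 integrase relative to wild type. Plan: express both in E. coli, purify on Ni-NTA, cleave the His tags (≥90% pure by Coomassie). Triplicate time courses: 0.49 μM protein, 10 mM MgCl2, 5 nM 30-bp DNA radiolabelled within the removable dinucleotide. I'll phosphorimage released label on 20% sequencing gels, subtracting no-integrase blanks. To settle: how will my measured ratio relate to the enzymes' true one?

The first thing I'd consider is E. coli nuclease. Integrase is slow, Coomassie purity cannot exclude trace nuclease active in magnesium, and your blanks lack anything that co-purifies. If you counted all soluble label, similar contamination in both preparations would pull the ratio towards one. Your 20% gel largely deals with this, though. The likely exonucleases release mononucleotides, and nonspecific endonucleases give a ladder, both distinguishable from the processing dinucleotide. To mislead you, a contaminant would have to release that particular fragment or destroy a substantial share of substrate or product, which should leave other visible bands.

With roughly 100-fold excess protein, you are also measuring single-turnover kinetics, so late points could compress a difference as reactive substrate runs out. Your time courses let you avoid that by using early slopes. Subsequent strand transfer won't hide product, because the label has already left the DNA.

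I'd expect your ratio to approximate the true relative processing rate at these concentrations, including any effect of truncation on DNA binding or assembly. Quantify the dinucleotide band specifically, as a fraction of lane signal, and compare initial rates. Only prominent mononucleotide or laddering would call for further purification and an identically prepared active-site mutant.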